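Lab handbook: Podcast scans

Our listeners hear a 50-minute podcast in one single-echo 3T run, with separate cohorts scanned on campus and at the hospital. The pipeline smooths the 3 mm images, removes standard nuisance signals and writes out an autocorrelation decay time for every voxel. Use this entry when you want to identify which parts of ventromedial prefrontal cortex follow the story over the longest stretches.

1. Divide each voxel's pre-denoising mean by its temporal standard deviation. This temporal signal-to-noise ratio (tSNR) reveals poor signal near the sinuses.
2. Plot decay time against tSNR. Poor signal can behave like slow noise and inflate timescales, but other labs' results are mixed, so check.
3. Regress out tSNR within each cohort, because simply picking the slowest voxels may select the worst measured ones.
4. Correlate the campus and hospital residual maps, and interpret only what repeats, since residuals may be noise. Even repeated features could be anatomical artifacts.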